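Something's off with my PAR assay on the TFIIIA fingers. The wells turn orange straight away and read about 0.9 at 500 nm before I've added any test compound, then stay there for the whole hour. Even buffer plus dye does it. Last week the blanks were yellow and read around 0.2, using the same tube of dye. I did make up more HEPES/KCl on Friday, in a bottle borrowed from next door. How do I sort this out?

Your new buffer is almost certainly contaminated with metal, probably from the borrowed bottle. Just 10 to 20 µM zinc would explain that rise. A contaminated ingredient or water supply comes next, and a badly overshot pH is a distant third.

1. Add your usual PAR concentration to Friday's buffer and to old or freshly made buffer in new plastic. Only Friday's should turn orange.
2. Add 1 mM EDTA to an orange well. A return to yellow confirms metal, though some metals let go slowly. If it stays orange, check the pH, since PAR also turns orange in strong alkali.
3. Remake the buffer with ultrapure water in new polypropylene, avoiding metal spatulas and checking the pH on a separate aliquot.
4. If the blank is still high, swap the water, HEPES, KCl and base one at a time. Alternatively, stir with Chelex 100 at about 10 g/L for an hour, filter and recheck the pH.

Once the blank is near 0.2, run 0 to 10 µM zinc standards and confirm that protein alone gives a low, steady reading. Keep EDTA out of the working buffer, as it competes with PAR and strips the fingers.

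Replace anything diluted in Friday's buffer too, including protein, or you will carry the metal over.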